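Tracking the flow in a shallow well is supposed to reveal how a surfactant moves floating droplets. You feed in acid and base to switch the surfactant on and off, and vortices appear. But leave out a surfactant ingredient, keep the feeds running, and vortices still form, possibly through buoyancy. Only the droplets' clustering disappears.

What carries over to other fields is that supplying something has consequences of its own. Shut off the whole supply as your control, and you will attribute those consequences to the thing supplied.

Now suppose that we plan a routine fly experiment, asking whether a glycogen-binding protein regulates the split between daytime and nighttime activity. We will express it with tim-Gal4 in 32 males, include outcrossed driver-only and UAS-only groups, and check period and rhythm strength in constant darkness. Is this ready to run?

Look at what those controls shut off. Neither makes any Gal4-driven protein, so they resemble a well with the feeds stopped. Our protein is the surfactant, and a shift in activity might be just the vortices, leaving us with a spurious regulator.

For flies, we know that unrelated proteins expressed with tim-Gal4 can change this split, though expression burden remains an untested explanation. Period and rhythm strength can stay normal, so our darkness check offers no protection.

Before running it, add the driver crossed to matched UAS-lacZ and UAS-luciferase lines, plus those lines alone. Record all seven genotypes together, and require our protein to differ consistently from both newcomers and from its parental controls.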